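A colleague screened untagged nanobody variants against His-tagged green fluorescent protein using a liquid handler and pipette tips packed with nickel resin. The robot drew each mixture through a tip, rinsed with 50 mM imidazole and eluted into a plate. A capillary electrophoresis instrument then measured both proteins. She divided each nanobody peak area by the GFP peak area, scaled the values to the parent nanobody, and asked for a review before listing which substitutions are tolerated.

Each peak records what was captured and then survived rinsing. Imidazole removes nonspecific protein, but it can also remove tagged GFP, from tips just as from loose beads. If nanobody binding improves GFP retention, good binders raise both peaks, and division cancels part of their advantage.

A variant's relative score is then multiplied by GFP recovered with the parent over GFP recovered with that variant. A twofold retention difference would make a variant with 40% of the parent's recovery score 80%, and it might be listed as tolerated. How often binding alters retention is unknown, and the mechanism is unsettled, so she should test her own system as follows.

1. Use the same GFP input, resin volume, rinse program, elution volume and fraction analyzed for all tips.
2. Add tips with GFP alone, which are the essential check on her denominator. Run each nanobody at several doses, with and without GFP.
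3. Convert peak areas to pmol using separate GFP and nanobody standards in the same run.
4. Calculate bound nanobody = nanobody eluted with GFP − nanobody eluted without GFP. For a per-GFP figure, divide by the amount originally added.
5. Calculate relative binding = bound variant / bound parent at the same dose.
6. Display eluted GFP beside these scores, including the GFP-only tips, for independent runs.

The last step decides the analysis. If GFP recovery shifts consistently with dose or variant, she should keep the step 5 scores and average out tip variation through replication. A rise with the parent that is missing with a variant is itself supporting evidence that the parent binds. If recovery merely scatters around the GFP-only level, she can divide by it and may gain precision.

Finally, she should score the panel both ways to see which calls change. Neither score is an affinity. Important variants should be retested by capturing biotinylated nanobody on streptavidin, bearing in mind that the size of a defect can change with format.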